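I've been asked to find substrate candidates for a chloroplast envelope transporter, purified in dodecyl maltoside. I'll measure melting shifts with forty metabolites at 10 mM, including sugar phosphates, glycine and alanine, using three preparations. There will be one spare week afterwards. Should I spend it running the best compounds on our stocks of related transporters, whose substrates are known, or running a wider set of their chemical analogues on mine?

Up to that week, every measurement will come from a single protein. However many compounds I add, I can't learn whether a response is peculiar to it. Analogues may even mislead me, since similar molecules can share an indiscriminate effect and so look like a binding preference. I could end up proposing a carrier of small neutral amino acids on no real evidence.

The precedent is in detergent-purified mitochondrial carriers, where 10 mM glycine or alanine can raise the melting temperature by about 0.5 to 1°C irrespective of substrate. The reason is unknown, so for my protein this is only a suspicion. But neither repeatability nor thirty-eight negatives would dispel it.

The related transporters get the week. I'll pick several whose substrates are unlike my hits, match buffer and detergent, and test at 10 and 50 mM against each protein's own baseline. A hit that lifts them too is probably nonspecific. One that lifts mine and leaves them within error goes forward to liposome uptake.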